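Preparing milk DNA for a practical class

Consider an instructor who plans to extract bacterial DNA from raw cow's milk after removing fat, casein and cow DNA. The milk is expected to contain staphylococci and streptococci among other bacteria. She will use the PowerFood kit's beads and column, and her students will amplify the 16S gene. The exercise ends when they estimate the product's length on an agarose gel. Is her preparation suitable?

It is. Lysis becomes a concern when such milk is sequenced for community composition. Beating alone then gives smaller Staphylococcus and Streptococcus shares, and lower diversity, than enzymes combined with heat and shorter beating. Laboratories differ in their results, so anyone measuring proportions should check with and without enzymes.

This class, however, needs only enough product to see a band. PowerFood gives similar amplicon yields with either procedure, and the students will never measure which genera contributed. The instructor should use the beads and column as planned, with the customary blank.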